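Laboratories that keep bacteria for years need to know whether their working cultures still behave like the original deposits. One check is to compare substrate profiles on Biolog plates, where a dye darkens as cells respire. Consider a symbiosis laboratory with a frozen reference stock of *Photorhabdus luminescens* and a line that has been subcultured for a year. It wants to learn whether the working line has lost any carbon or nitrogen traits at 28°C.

Most workers would suspend both cultures in standard IF-0a, then add nutrients if the color was poor. However, that fluid is itself reported to inhibit *Photorhabdus* growth and respiration. Two suppressed profiles can agree while concealing real differences.

Change the base first. Use ammonium-free M9, which here consists of 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂ (pH 6.8), with 1× Dye Mix A. Carbon plates take 0.05% Casamino Acids because inorganic nitrogen did not support the strains examined. Nitrogen plates take 20 mM D-mannose instead.

Bring each culture to 85% transmittance, dilute it a hundredfold, and fill triplicate plates at 100 µL per well. Monitor them for 48 hours. Suspect a lost trait where the reference consistently rises above its negative control and the working line does not.

The inhibition is sparsely documented and its mechanism is unreported. To confirm it locally, give the reference stock both supplements in each fluid, hold dye and density constant, and look for fainter color in IF-0a.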